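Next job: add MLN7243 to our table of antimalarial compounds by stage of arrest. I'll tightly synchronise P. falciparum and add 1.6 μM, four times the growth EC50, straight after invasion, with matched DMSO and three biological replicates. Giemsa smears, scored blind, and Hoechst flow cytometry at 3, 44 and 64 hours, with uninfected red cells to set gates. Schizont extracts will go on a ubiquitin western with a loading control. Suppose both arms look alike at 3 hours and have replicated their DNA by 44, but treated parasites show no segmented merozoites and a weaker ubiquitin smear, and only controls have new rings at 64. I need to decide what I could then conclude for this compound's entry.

If this entry later proved wrong, one explanation would be that slow parasites had been mistaken for arrested ones, since an unsegmented schizont at 44 hours could simply be late. Your 64-hour sample largely answers that. A delay would have to approach 20 hours to hide all reinvasion, despite DNA replication being well along by 44. A primary egress or invasion block also fits poorly, because either would leave segmented merozoites.

The step your controls cannot see is what the drug acts on, and when. MLN7243 inhibits human ubiquitin-activating enzyme, and red cells retain their own ubiquitin machinery, so host conjugates could contribute to the western unless the parasites are freed and washed. Inhibition of parasite UBA1 remains the likeliest explanation, but a weaker smear does not prove that it causes the arrest. Likewise, continuous exposure shows where development stops, while the sensitive window would need timed additions or washouts. Neither limitation changes a table organised by stage of arrest.

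You could enter MLN7243 as blocking schizont maturation, after DNA replication and before merozoite segmentation, with no new rings by 64 hours, under continuous exposure to 1.6 μM (four times EC50) from just after invasion. Add that ubiquitin conjugates were reduced, consistent with inhibition of ubiquitin activation.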